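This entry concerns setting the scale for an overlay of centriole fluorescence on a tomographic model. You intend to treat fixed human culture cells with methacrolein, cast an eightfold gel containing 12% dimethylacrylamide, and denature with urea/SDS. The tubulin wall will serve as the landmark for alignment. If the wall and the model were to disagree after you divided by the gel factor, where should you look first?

**If the wall is much too narrow, check the anchoring time.** Extra time in methacrolein gives no safety margin. In some human cell cultures processed this way, 20 minutes costs about 15% of the best attainable diameter, and 3 hours costs a third. Three minutes is too brief and also reduces it. Repeat with a separate 7–10 minute incubation in 0.1% (v/v) methacrolein at 37 °C.

**If it remains slightly narrow, change the denaturation.** Expect urea/SDS to leave it around 12% small. Use 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 6.8, at 85 °C for 1.5 hours. Six hours overshoots. This buffer has not been shown to rescue samples anchored for hours.

**If a gap persists, check the gel recipe.** Magnify, with 4% dimethylacrylamide, leaves centrioles roughly 40% small.

Measure about 20 end-on distal acetylated-tubulin rings in the new preparation. Resume fitting when their mean diameter, divided by the gel factor, is close to the 193 nm reference from fourfold expansion.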